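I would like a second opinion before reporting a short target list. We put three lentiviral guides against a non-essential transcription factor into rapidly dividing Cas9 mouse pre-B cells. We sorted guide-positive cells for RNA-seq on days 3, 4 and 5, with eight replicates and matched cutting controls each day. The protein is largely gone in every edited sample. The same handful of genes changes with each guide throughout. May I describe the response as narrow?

The usual approach takes a short list at face value, which can mislead when dividing pools are sampled only after a week or more. By then, overgrowth or compensation may have erased a large response, even in sorted cells and for a non-essential gene. Hence the advice to harvest around day 4, or day 2 for essential genes.

Your samples already cover days 3–5, with the protein depleted, so report a narrow response under these conditions. Fading is not seen in every lab, and plotting your fold changes by day will check their stability.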